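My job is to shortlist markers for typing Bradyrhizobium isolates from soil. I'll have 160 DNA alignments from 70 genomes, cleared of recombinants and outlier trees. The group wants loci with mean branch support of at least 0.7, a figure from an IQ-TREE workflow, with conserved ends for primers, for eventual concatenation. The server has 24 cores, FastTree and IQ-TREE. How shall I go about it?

The requirement reads as though support belonged to the locus alone, but it's an estimate made by a particular method. Whenever a numerical standard gets separated from its method, another estimator can satisfy the wording while admitting quite different things.

So my choice of program is part of the criterion. I couldn't guess the direction from that, but FastTree is known to give much higher averages than IQ-TREE on data like these, probably owing to its less well fitting model. At 0.7 it would pass some nine-tenths of my candidates, against perhaps half. I'd have hardly shortened the list, and we could buy primers for genes that the intended standard would reject.

Since 0.7 doesn't transfer to FastTree, I'll use IQ-TREE in fast mode, one locus per core, with `-m MFP -fast -alrt 1000 -T 1`. If model selection drags, I can narrow the candidates with `-mset`. Each score will be the sum of the internal supports divided by their number, counting zeros, and then by 100. I'll plot the scores, note the share reaching 0.7, and search only those loci for primer sites.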